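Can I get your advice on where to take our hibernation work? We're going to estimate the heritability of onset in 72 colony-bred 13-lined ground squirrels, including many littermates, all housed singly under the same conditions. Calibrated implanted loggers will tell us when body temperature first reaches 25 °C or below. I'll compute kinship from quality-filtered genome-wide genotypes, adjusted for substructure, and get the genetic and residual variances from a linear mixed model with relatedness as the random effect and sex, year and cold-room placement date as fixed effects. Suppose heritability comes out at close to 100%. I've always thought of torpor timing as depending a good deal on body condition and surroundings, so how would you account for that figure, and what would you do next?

An estimate near 100% means that the residual variance has landed at or near its boundary of zero, which can happen with 72 animals. With many siblings, the standard error might be roughly 0.2–0.3. A true value of 0.6–0.7 could therefore reach the ceiling, but sampling error would rarely take 0.1–0.2 that far. I'd read it as evidence of strong familial resemblance, probably largely genetic, with the exact figure poorly determined.

That is compatible with your view of torpor. Heritability describes variation among these animals under these conditions. You have standardized their surroundings, adjusted for year and placement date, and measured onset precisely, leaving little environmental variance. Body condition can itself be inherited, so genes acting through fattening count as genetic.

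Next, get a profile-likelihood or Bayesian interval and report its lower bound. Add a litter effect to see how much shared early life might contribute, although it will separate imperfectly from kinship. If the genetic component remains substantial, go on to map onset with the same mixed model, expecting to detect only large-effect loci.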